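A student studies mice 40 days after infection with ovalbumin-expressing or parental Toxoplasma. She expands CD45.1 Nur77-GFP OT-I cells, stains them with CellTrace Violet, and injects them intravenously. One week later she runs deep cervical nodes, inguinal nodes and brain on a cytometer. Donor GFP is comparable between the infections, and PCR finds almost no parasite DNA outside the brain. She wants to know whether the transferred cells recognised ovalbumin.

A division dye preserves a history of proliferation even when a signalling reporter no longer distinguishes stimulated cells from controls.

**1. Does comparable GFP rule out recognition?**

It does not. Expanded cells can have matching GFP at day seven although full dye dilution is several times more common with antigen. This failure is unexplained and may not extend to other conditions, so the reporter needs checking against parental infection in each setup.

**2. Which calculation should decide the matter?**

She should gate CD45.1 donors, define full dilution using unstained host CD8 cells, and compute F = 100 × fully diluted donors / total donors. For each node type, she subtracts mean parental F from mean ovalbumin F, which accounts for bystander and culture-driven division. A reproducibly positive difference, analysed with experiment as a block, demonstrates antigen dependence.

**3. Could the inguinal nodes replace the parental mice?**

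They could not, because they may show as much dilution as cervical nodes. Antigen may remain from acute infection despite little parasite DNA, and divided cells recirculate. Locating recognition requires earlier sampling or blocking egress after homing.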